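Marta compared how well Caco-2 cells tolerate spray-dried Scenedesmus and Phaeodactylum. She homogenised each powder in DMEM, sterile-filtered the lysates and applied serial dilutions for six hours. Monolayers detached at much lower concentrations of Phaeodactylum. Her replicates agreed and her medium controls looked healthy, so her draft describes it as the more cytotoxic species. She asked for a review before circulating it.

The species conclusion is premature, because each lysate also contains whatever growth medium dried onto the algae. Dissolved residue passes straight through a filter, and removable material can account for even a large gap between powders.

Marta should wash both powders before disruption. She should suspend each gently at 10% w/v in DMEM, pellet at the lowest speed that works and repeat, keeping both supernatants. After restoring the original volume, she should bead-homogenise at 4°C, verify breakage and spin at 200 × g for 10 minutes. Filtration may remove lipophilic constituents.

She should then compare washed extracts, unwashed extracts and supernatants for six hours, in tenfold steps from 1% to 0.0001% of starting powder. Harmful supernatants alongside a milder extract would indicate removable toxicity. If the second supernatant is harmful, another wash is needed. Protein and pigment measurements on each fraction will show whether the algae leaked their contents.

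Her revision should say "washable material", since salts are suspected but unproven and algal compounds could contribute.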